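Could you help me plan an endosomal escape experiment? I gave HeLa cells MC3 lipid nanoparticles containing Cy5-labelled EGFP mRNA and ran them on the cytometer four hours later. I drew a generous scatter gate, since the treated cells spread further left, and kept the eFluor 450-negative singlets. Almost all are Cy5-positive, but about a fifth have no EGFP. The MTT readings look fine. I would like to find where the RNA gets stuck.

That leftward spread deserves attention first. Within hours, lipid nanoparticles can produce damaged cells with reduced forward scatter, almost normal uptake and hardly any expression. Your dye may let about half of them through, and MTT can look reassuring meanwhile.

1. In your existing files, gate the main and low-forward-scatter singlets separately, using untreated cells as the reference. Display the Cy5-positive, EGFP-negative events on that plot.
2. Repeat the treatment, using unlabelled particles with non-fluorescent cargo in parallel wells if colours clash. Stain unfixed cells with 5 µg/mL propidium iodide and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes, at room temperature in darkness. Dilute with that buffer and acquire unwashed.
3. Count only stain-negative cells in the main cloud as live, and report frequency, Cy5 and EGFP for both populations.

If your nonexpressers occupy the shifted, stain-positive cloud, describe them as damaged or dying. Whether such cells fail at escape or translation is unknown. Aim your escape experiment at any nonexpressers that remain among the healthy cells.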